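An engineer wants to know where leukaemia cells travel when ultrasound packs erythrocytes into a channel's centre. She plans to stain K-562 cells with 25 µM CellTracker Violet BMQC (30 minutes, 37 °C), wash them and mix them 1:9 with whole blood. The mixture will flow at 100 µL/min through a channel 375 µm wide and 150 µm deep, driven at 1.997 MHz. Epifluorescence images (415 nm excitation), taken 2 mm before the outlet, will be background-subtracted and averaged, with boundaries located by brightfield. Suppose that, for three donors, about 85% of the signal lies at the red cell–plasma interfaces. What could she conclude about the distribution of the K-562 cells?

To turn 85% of the signal into 85% of the cells, I need a cell to look equally bright wherever it sits. Yet an interface cell can be lit through plasma, while a central one is lit through packed erythrocytes, and 415 nm falls on haemoglobin's intense Soret band.

With roughly 15 mM haem and an extinction coefficient near 125 per mM per centimetre, I estimate a tenfold loss of excitation every 5 µm or so. In a channel 150 µm deep, nearly all central cells would be invisible. Background subtraction can't restore them, and all three donors share the bias. If central cells averaged 5% of normal brightness, even 10% of the signal coming from there could represent about two thirds of all cells.

Interface accumulation is physically plausible, since K-562 cells should move inwards through plasma but be excluded from packed erythrocytes. However, a largely buried population could give much the same picture.

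I'd conclude only that the visible cells favour the interfaces over the open plasma, with the overall fraction unknown. She should count K-562 cells in the central and side outlet fractions by flow cytometry, varying the split and checking recovery against input. A far-red label would also greatly reduce the absorption.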